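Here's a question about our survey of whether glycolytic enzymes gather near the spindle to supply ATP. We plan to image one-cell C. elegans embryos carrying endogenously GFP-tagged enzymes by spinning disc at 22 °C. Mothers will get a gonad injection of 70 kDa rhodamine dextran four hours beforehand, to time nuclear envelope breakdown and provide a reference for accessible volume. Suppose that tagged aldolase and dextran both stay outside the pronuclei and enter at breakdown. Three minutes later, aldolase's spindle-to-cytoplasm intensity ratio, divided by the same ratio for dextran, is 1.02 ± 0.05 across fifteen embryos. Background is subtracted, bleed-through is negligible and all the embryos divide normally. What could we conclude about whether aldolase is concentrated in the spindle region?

Look first at what was divided by what. A value of 1.02 says that aldolase has almost the same spindle-to-cytoplasm contrast as dextran. You would get that if both were uniform, but also if both were twice as bright in the spindle. The meaning therefore depends on what the dextran does.

The ordinary imaging worries seem small. Background is subtracted, and negligible bleed-through means one channel isn't copying the other. Endogenous tagging avoids overexpression, while normal division argues against serious injection damage. Exclusion from the pronuclei also argues against much free dye or cleaved GFP.

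Does that exclusion make dextran a pure measure of accessible volume? It shows only that an intact envelope keeps it out. After breakdown, dextran may look brighter in the spindle because yolk granules and other organelles are scarce there, which is the effect you want to cancel. However, the spindle region might also retain large molecules nonspecifically. A tiny probe would mostly report available water, and a very large one might be excluded, but a 70 kDa polymer could partition much as a protein does. If both molecules truly accumulate, your division erases that accumulation.

Timing matters too. Just after breakdown, the ratio would mostly reflect entry rates, and much later the spindle would be gone. Three minutes should allow substantial mixing over this distance, so it is a sensible snapshot, though it cannot exclude a brief earlier peak.

I would conclude that aldolase shows no detectable enrichment beyond that of 70 kDa dextran at three minutes, and report the two undivided ratios alongside the result. If both are near one, there is no visible concentration at all. If both are elevated, aldolase is more abundant per unit of spindle volume, but these data cannot separate extra accessible space from shared retention. I am confident in that limited reading, which argues against strong selective recruitment without establishing that aldolase is unconcentrated or irrelevant to local ATP supply.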